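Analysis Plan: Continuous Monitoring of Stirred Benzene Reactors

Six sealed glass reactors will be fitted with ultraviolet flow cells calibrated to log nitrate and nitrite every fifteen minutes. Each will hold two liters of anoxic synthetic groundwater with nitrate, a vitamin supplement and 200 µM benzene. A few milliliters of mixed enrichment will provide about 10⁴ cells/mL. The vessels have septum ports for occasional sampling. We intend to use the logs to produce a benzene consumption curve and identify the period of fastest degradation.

The logs will guide sampling, but the consumption curve will come from gas chromatography of port samples. Frequent readings cannot reveal which donor is reducing the nitrate.

In a lightly seeded reactor, nondegrading members can multiply on medium additives well before the degraders become active. Benzene use may then coincide with a flattening nitrite trace. Software that divides nitrite by 15 could therefore place peak degradation in a period when none occurred. Even after baseline subtraction, it could understate later consumption by roughly three to five times.

1. We will measure benzene at inoculation and twice weekly in every reactor. Uninoculated, benzene-free and vitamin-free vessels will be sampled identically, and runs will be repeated to capture variation in onset.
2. The display will label the initial rise as nitrate-reducing activity. A steady climb will be read as probably little or no benzene use.
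3. The software will plot nitrite formed against nitrate consumed. A sustained drop below unit slope will trigger daily benzene sampling, and a plot of benzene against nitrite will test whether loss starts there.
4. Rates will be fitted to measured benzene, corrected for uninoculated losses. Reactors will be aligned by degradation stage because their lags may differ by weeks.
5. At each stage, we will estimate degrader numbers from total counts multiplied by copy-number-corrected 16S fractions.
6. The logs will supply an electron total, assuming denitrification, of 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). After deducting the benzene-free total, we will compare this with 30 per benzene consumed, allowing for cell synthesis.

Support for this two-phase pattern is limited, and vitamins are only the likely early donors. We will therefore set no alarm at a fixed nitrite concentration. The benzene-free traces will show how much background our own medium supports.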